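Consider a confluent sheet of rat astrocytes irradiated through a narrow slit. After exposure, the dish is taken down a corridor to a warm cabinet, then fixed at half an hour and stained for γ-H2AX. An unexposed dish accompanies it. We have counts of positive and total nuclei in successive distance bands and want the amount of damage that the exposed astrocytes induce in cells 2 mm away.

Positive nuclei outside the slit arise from background damage plus a signal from other cells. If that signal merely diffused, it would travel roughly √(2Dt), for diffusion coefficient D and time t, and mixing could aid delivery. However, cells appear to regenerate it, using messengers concentrated near their surface. Mixing then probably costs more through dilution than it gains through delivery.

Let P be 100 × positive nuclei / total nuclei in a predefined band around 2 mm. Write B for background, S for the undisturbed response and L for the loss through movement.

A stationary dish gives P = B + S, and its sham gives B, leaving S. A carried dish gives P = B′ + S − L, and its sham gives B′, leaving S − L. Sham subtraction therefore leaves the loss uncorrected.

To obtain S, keep dishes warm and still, in unchanged medium, until fixation. To obtain L, run all four groups with equal fixation times and subtract carried excess from stationary excess. Evidence is limited, and L could be zero in astrocytes. Until it is measured, treat the carried value as a probable underestimate.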